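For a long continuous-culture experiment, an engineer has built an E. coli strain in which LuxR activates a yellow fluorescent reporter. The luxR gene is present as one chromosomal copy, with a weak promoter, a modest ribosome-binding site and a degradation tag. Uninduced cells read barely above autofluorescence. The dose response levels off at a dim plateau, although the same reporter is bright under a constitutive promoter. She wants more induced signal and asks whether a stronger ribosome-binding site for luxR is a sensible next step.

Begin with the amount of activator. At steady state, A = nmr/d, where n is gene copy number, m is transcript abundance per copy, r is the translation rate and d is the protein loss rate. In a simple model, output at saturating inducer is proportional to A/(K + A), where K is the amount giving half occupancy of the promoter.

With a strong promoter on a high-copy plasmid, A can vastly exceed K. Extra activator then adds ligand-independent leak without improving occupancy, and sharply weaker translation helps. In this strain, however, n is about one, m is small and the tag makes d large. Together with the dark baseline, these facts give no sign of excess.

When A is below K, output is approximately proportional to A/K, so it grows with r. Her plan is therefore sound. She should strengthen the luxR ribosome-binding site, keep the reporter unchanged and repeat the dose response. She should keep the new strain if the plateau rises while the baseline stays acceptably low.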